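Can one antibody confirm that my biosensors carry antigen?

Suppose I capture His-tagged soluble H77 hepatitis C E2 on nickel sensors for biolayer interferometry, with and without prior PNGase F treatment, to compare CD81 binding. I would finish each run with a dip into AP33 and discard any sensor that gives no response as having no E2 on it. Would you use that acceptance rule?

Best answer: Confirm the presence of digested E2 by some means other than AP33 before you discard anything. Blot mock-treated and digested aliquots with anti-His, and run a Coomassie gel alongside. Fully deglycosylated E2 moves from roughly 65 to 35 kDa, close to PNGase F itself, so include a lane of enzyme alone.

Your rule assumes that AP33 sees both forms of the protein. On reducing Westerns it does not. Although its epitope is glycan-independent, it gives a blank lane for PNGase F-treated soluble H77 E2, while still detecting untreated or EndoH-treated material. That loss is unproven in interferometry, but if it carries over, you would reject properly loaded sensors.

Next, load mock-treated and digested E2 to comparable levels, with an enzyme-only sensor as a reference, and dip them all into AP33. If the digest loads but gives no antibody response, AP33 cannot serve as your test for antigen. Base acceptance on the reference-subtracted loading trace, backed by the tag blot, and keep sensors that pass even when AP33 is silent.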